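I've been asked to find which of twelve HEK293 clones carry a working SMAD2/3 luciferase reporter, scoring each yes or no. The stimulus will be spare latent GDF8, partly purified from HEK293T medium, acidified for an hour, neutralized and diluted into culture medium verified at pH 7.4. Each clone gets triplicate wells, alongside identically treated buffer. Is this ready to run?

The obvious worry is acid injuring the cells, but the verified pH disposes of that.

More interesting is that a mixed preparation meets a detector with several possible triggers. That misleads when the whole response is assigned to one ingredient. Acid-treated medium can signal independently of GDF8, perhaps through host TGFβ, so a GDF8 concentration calculated from these wells could be too high.

But I won't be calculating one. I only need to know whether each clone lights up when its SMAD2/3 pathway is stimulated, and TGFβ would demonstrate that as well as GDF8 would. The extra activity may well be there without making any answer wrong. I'll run the plate as written and keep the clones that respond clearly above buffer.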